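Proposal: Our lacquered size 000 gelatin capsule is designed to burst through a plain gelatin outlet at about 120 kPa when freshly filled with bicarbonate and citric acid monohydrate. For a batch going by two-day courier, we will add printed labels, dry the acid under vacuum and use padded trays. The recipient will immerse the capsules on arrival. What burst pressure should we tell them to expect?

Review: One of these changes alters how quickly force develops against a seal that water attacks. The longer such a seal is immersed, the less it can probably bear, so lost speed becomes lost pressure.

That change is the drying. Under lacquer, the reaction depends partly on water from the acid crystals, and without it the outlet has longer to soften. Expect roughly 40–50 kPa even before shipping, with further deterioration possible if the packing air is uncontrolled. The recipient could easily judge the design itself too weak.

To stay near your design pressure, omit the drying and take the moisture out of the workspace. Mix, fill and glue in a nitrogen-purged box at 15–19% relative humidity, close the foil pouches there, and heat-seal them. Ship at room temperature without desiccant, and tell the recipient to expect similar pressure after a longer wait.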